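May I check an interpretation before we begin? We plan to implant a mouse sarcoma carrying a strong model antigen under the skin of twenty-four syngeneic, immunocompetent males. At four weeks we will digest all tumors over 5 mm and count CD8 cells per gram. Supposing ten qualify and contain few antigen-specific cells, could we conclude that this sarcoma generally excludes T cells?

Entry into your sample may depend on the very activity you are measuring. Whenever a vigorous response removes specimens, those left can overrepresent weak responses.

Your fourteen missing tumors might be the ones that CD8 cells entered most effectively. The remaining ten would then understate infiltration, and you could describe a readily attacked sarcoma as one that keeps T cells out. For your line this is a suspicion, and testing it means rescuing those missing tumors.

In an antigenic pancreatic model, removing CD8 cells briefly can let every graft grow. Around three weeks later they are back, numerous within tumors and positive for exhaustion markers, probably because antigen is still being produced.

Run a pilot with one 200 µg intraperitoneal dose of anti-CD8 on the day of implantation, against an isotype control. Follow depletion and recovery in blood, then compare take, growth and multimer-positive cells per gram. If early rejection is filtering your cohort, take should rise. Hold the exclusion claim until you have seen whether those tumors fill with antigen-specific cells after recovery.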